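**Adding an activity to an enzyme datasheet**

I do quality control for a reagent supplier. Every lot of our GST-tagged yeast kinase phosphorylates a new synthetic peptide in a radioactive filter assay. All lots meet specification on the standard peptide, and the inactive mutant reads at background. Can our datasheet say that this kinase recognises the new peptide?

So far, that claim covers only the fusion preparation. GST-tagged preparations can phosphorylate substrates that the free kinase does not, while performing normally on the standard. All your lots share the tag, and an inactive mutant loses both kinds of activity.

Cleave an aliquot, remove GST and protease, and compare it with mock-treated enzyme on both peptides, at equal molarity in the linear range. Credit the kinase if the background-corrected ratio of new to standard signal holds. If only the new signal disappears, list it as dependent on the tagged preparation.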